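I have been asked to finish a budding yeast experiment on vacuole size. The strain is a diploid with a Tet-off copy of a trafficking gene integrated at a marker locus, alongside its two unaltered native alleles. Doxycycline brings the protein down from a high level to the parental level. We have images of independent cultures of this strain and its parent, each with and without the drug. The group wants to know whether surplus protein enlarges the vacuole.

Can I simply compare the strain with and without doxycycline? That would worry me if the Tet-off copy were the cell's only source of the protein. A gene that has lost its native regulation can leave cells partly defective before any repressor goes in, even with normal transcript and growth. Repression then shows only the remaining part of the defect, and I would need wild type and a native-promoter add-back to interpret it.

Here both native alleles are still in place under their own promoters. Nothing has been taken away, so an add-back has nothing to restore. Untreated cells have the surplus, treated cells lack it, and that is the contrast I was asked about.

I will go ahead with the ordinary analysis. For each culture I will take the median vacuole size, divide the untreated value by its paired treated value, and report the ratio with a confidence interval across cultures. The parent images will show whether doxycycline itself changes vacuoles. If it does not, a ratio clearly above 1 supports enlargement by the surplus protein.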